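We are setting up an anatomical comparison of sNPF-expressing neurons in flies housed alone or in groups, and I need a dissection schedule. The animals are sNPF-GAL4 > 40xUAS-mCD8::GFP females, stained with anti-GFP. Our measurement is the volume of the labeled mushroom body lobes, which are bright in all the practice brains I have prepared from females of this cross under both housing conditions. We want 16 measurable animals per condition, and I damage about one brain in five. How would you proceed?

Dissect 20 females per condition and keep your present genotype.

This driver causes trouble when someone assumes that it labels every cell known to contain sNPF. In the s-LNv and LNd clock neurons, detectable labeling is rare even with your reporter, so a schedule based on the peptide map would fall far short. Your target is the mushroom body, however, and you already see it reliably with the same driver, reporter and sex. An ordinary allowance for damage is all you need.

1. Collect newly eclosed females and assign them at random to single or group housing. Use several group vials, and keep food, temperature, lighting and age at dissection the same.

2. Divide the number of animals required by the usable fraction. Here, 16/0.8 gives 20 brains per condition. House a few extra flies to cover deaths or a poor dissection day.

3. Fix and stain both conditions side by side with the protocol you have practiced. Mount the brains with spacers so that the coverslip does not compress the lobes.

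4. Acquire stacks through the whole lobe system with a constant z-step. Choose settings that avoid saturation, and use them for both conditions.

5. Code the files so that the person measuring does not know the housing condition. Exclude damaged brains by a rule written beforehand, and outline the lobes with the same criteria throughout.

6. Calculate each volume by summing the outlined areas and multiplying by the z-step. Average the two sides to obtain one value per animal.

7. Compare the conditions, accounting for vial and staining batch. Report the difference in labeled lobe volume with its confidence interval, along with the numbers of animals dissected, excluded and measured.

You can start housing flies with the next collection.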